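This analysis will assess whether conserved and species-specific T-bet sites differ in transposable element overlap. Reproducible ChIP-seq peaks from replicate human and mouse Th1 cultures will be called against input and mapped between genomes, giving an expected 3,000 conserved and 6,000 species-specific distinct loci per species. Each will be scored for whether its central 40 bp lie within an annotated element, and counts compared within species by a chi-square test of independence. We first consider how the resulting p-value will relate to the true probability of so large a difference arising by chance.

A chi-square p-value is accurate when expected counts are reasonably large and observations are approximately independent. The unequal class sizes might seem a concern, but expected counts are calculated from the marginal totals, so the imbalance is already accounted for. Trouble would begin only with expected counts near five, requiring an overall overlap below about 0.2%. Even a 5% overlap gives expected counts of 150 and 300.

Dependence between neighbouring peaks is the other consideration, since T-bet sites cluster around some genes and repeat density varies regionally. However, each distinct locus is counted once, replicates do not multiply the counts, and separate 40 bp centres will seldom share one element. As a rough illustration, clusters of two sites with a correlation of 0.05 would inflate the variance by 5%, turning a nominal p of 0.05 into about 0.056. That matters only for a borderline result.

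The p-value should therefore closely approximate the true probability of a difference at least this large if class and overlap were independent, and Fisher's exact test should give essentially the same verdict. The cause of any association is a separate question, since lineage-specific insertions cannot map between genomes and so fall into the species-specific class by construction.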